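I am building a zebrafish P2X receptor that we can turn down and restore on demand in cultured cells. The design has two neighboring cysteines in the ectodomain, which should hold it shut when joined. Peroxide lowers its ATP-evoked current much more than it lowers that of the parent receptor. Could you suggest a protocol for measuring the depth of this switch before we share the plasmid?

Some of that decrease may be permanent damage. Peroxide can inhibit through either cysteine individually, with no recovery in DTT, and comparison with the parent would count this as switching. Test the parent, both single mutants and your design as follows.

1. Check for preformed bonds with 10 mM DTT for two to five minutes. If present, reduce and wash before oxidizing.
2. On new cells, try 1 µM copper sulfate for about 40 seconds, which may close the switch while leaving controls untouched. Start with the parent, since copper modulates some P2X receptors and this recipe derives from one ENaC pair.
3. Wash, then add 10 mM DTT for one minute. Only your design should stay inhibited and then recover.
4. Separately, run three minutes of 0.045% peroxide, one of wash and two of DTT, watching for excess irreversible loss in the singles.

Choose the reagent gentlest on the controls. With R as the retained fraction of antagonist-sensitive current, the whole-cell switch depth is approximately 1 − R_double × R_parent / (R_single1 × R_single2).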